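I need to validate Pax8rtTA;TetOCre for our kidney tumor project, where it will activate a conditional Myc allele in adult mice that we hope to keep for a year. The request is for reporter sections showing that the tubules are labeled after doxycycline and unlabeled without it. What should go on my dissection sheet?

Kidney alone won't do, because this driver recombines in thymic epithelium without doxycycline. Fatal thymic overgrowth is established with T121, but I don't know what Myc would do there. My sheet has to cover places the allele could cause damage.

I'll take kidney and thymus from dosed and never-dosed reporters, co-stain for keratin, and judge background against Cre-negative reporter littermates. If thymic epithelium is labeled, I'll pilot the Myc mice with and without drug, comparing their breathing and thymus weights with Cre-negative siblings through the planned year, before expanding the colony.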